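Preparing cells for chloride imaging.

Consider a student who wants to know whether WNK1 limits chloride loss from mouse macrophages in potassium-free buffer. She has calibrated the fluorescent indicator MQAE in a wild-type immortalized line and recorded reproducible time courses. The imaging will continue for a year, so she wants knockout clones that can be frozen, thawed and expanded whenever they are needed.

She should make her knockout in macrophages that already lack NLRP3, ASC or caspase-1. WNK1 restrains the inflammasome by preserving intracellular ions, and cloning her present line would probably eliminate the nulls through pyroptosis. Chloride loss remains measurable without that pathway. In a deficient background, about a fifth of Cas9-treated clones should be null, so she can screen three dozen by sequencing and immunoblotting and keep unedited siblings as controls. This yield is a provisional guide based on sparse evidence, and her first screen should be used to revise it.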